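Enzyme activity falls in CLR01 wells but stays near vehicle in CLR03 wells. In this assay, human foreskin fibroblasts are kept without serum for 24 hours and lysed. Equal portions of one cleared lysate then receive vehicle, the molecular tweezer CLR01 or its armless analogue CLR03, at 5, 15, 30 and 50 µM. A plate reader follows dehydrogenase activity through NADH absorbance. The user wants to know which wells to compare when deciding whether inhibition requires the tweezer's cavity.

Compare CLR01 with the same concentration of CLR03 across the whole series, including 30 and 50 µM. Equal concentrations give the most direct test of what the binding side arms contribute.

That comparison can mislead when living cells are exposed to the compounds. Limited evidence suggests that CLR03 can reduce fibroblast viability above about 17 µM during a serum-free day, while CLR01 is tolerated at 50 µM. Control wells then lose signal because they lose healthy cells, and the control needs its own dose limit. In this assay, however, the compounds are added after lysis. Every well holds the same amount of extract, and there are no living cells for CLR03 to injure.

Complete the ordinary analysis as follows.

1. Pair the wells by concentration, and confirm that each pair has the same lysate volume, solvent content and incubation time as vehicle.
2. Fit the initial, linear part of each absorbance trace. Later readings can understate activity as the substrate runs low.
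3. Subtract the slope of a lysate-free blank containing the same compound and dose. This removes drift unrelated to the enzyme.
4. Divide each corrected rate by the corrected vehicle rate. Percent inhibition is 100 × (1 − that fraction).
5. Plot both curves through 50 µM, and estimate the difference at each dose using independently prepared lysates as replicates.

A falling CLR01 curve beside a flat CLR03 curve supports inhibition that depends on the cavity, so the pattern described needs no repair. There is no reason to cap CLR03, discard the upper pairs or add a viability titration. Report the conclusion as applying to lysate, and establish each compound's tolerated range if the work later moves to treating intact cultures.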